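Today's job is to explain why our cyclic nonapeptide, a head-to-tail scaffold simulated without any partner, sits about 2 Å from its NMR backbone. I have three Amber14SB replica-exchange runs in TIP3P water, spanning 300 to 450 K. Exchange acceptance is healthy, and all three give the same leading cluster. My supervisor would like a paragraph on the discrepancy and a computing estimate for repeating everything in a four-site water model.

I cannot pin this on TIP3P yet. Rearranging a ring may take a concerted flip of adjacent ψ angles, and 450 K may not get Amber14SB over that barrier. Three runs would then agree because they share a trap. Acceptance only tells me that temperatures are being swapped.

I will start by plotting the φ, ψ and ω angles that disagree with NMR along each continuous replica, looking for departures and returns. Then I will budget for three separate changes, all in TIP3P: a ladder hot enough for repeated crossings, simulated tempering, and Amber96 ψ terms placed in Amber14SB. If extra heat alone drains the cluster at 300 K, sampling is implicated. If it stays on top while the angles cross freely, I can question the model.

Should we need a predicted structure, I will cluster equal numbers of 300 K frames from both force fields under both samplers, because false basins tend not to recur across protocols.

For now my paragraph will call torsional trapping likely but unconfirmed.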